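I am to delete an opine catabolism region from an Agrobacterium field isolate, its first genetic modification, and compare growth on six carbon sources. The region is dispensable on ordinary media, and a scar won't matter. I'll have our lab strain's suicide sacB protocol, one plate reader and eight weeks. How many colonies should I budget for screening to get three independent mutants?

Lethality needn't concern me, since the cells can do without this region. But I'm about to calculate effort from a success rate that belongs to another strain. That arithmetic assumes that the event happens at all, and near zero no affordable number is enough.

My borrowed rate is for donor integration. Suicide exchange can work in one Agrobacterium and yield no crossovers in another, for no known reason. I could spend all eight weeks picking colonies and adjusting sucrose, with nothing there to find.

So I'll budget one round of junction PCR. If it finds no integrants, I'll move to a replicating pVS1 donor, with spectinomycin resistance and sfGFP between FRT sites inside the arms, and sacB and eforRed outside. After checking the parent's spectinomycin sensitivity, I'll grow eight transformants separately overnight without antibiotics and spread them on M9 with spectinomycin and 10% sucrose. This route has no established frequency either, so the first plates must set my numbers. I'll take green, non-red colonies from different cultures, verify them from outside both arms, and excise the markers with Flp.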